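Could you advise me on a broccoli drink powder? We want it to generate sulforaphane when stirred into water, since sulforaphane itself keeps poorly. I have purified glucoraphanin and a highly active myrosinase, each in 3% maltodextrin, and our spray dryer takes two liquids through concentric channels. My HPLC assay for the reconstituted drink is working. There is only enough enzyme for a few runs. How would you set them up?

Begin with glucoraphanin in the inner channel and myrosinase in the outer. Burying the enzyme sounds safer, but under gentle drying the larger threat is usually conversion inside the droplet. Small substrate molecules probably migrate into the center, where lingering water would keep myrosinase working. At the surface, the enzyme dries early.

This advice is borrowed from garlic alliinase, so spend one run on the swapped arrangement. Compare both powders' sulforaphane yields with a matched blend of separately dried ingredients. The benefit could vanish if your myrosinase acts slowly or suffers at the droplet surface.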